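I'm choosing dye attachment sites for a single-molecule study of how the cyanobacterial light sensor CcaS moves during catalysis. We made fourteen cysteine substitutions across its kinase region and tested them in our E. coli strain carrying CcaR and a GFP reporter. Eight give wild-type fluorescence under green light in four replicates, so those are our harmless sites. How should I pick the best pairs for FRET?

The usual route is to accept sites that preserve reporter output and pair them by distance, but full GFP output can come from a badly slowed kinase. Residual activity may phosphorylate all the CcaR the promoter needs. You could end up recording the motions of a damaged enzyme, however good your replicates or expression blots look.

Before considering geometry, purify all eight alongside wild type and a negative control with the phosphoaccepting histidine mutated to alanine. Under green light, find the interval in which wild-type labeling by [γ-32P]ATP rises linearly. Assay equal amounts of each protein across that interval at least three times, using SDS-PAGE, autoradiography and Coomassie staining. Subtract background, normalize label to protein, and compute mutant slope over wild-type slope.

Keep sites whose entire confidence interval clears a threshold set outside normal wild-type variation. Half of wild type is an arbitrary starting value, and a study of catalytic motion may warrant a stricter one. Then pair the survivors by distance, and repeat the assay on the finished, dye-bearing proteins.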